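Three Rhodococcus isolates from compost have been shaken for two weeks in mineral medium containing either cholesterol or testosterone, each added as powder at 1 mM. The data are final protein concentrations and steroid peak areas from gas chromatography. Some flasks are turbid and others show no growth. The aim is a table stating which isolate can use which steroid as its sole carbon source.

Consider what produces a positive flask. The cells must have the enzymes, and they must meet the steroid in a form they can take up and tolerate. A negative flask cannot tell us which requirement failed.

Could suitable delivery be deduced from other information? It cannot, because it depends on strain and steroid together. An organism may use plain cholesterol yet require cyclodextrin for testosterone, although testosterone is more soluble. Nor can one carrier stand in for another. The mechanism is unsettled, so delivery must be varied experimentally.

It follows that each pair needs three conditions before being called negative: no carrier, methyl-β-cyclodextrin and tyloxapol, at levels tolerated on a known substrate.

Since additives might themselves affect biomass or recovery, each condition needs its own controls:

Net growth = protein with steroid − protein without steroid.

Fraction removed = 1 − (steroid in whole culture ÷ steroid in uninoculated control).

Reproducible growth plus removal in any one condition establishes sole-carbon use. Failure in all three means only "not detected". Repeat those pairs with an extra growth substrate to look for metabolism that requires it.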